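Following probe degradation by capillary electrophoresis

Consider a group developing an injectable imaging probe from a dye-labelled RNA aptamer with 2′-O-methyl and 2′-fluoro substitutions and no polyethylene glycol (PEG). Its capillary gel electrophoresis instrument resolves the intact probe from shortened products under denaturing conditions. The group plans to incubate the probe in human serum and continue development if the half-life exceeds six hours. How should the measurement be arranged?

Most people would thaw the laboratory's usual serum and collect one careful time course. However precise the instrument, that curve describes the probe in only that serum. Nucleases attack even heavily modified RNA, and half-lives for this chemistry differ more than tenfold between human sera. A molecule that lasts a day in a mild serum can be half gone within minutes to a couple of hours in a reactive one. The six-hour rule could therefore pass or fail the same probe.

Begin by obtaining at least three separate human sera in addition to the usual one. Use material that has not been heat-inactivated, and store and thaw it all identically.

Next, choose a reference with similar chemistry and the same PEG status. The non-PEGylated oligonucleotide of pegaptanib suits this probe, provided it is made detectable on the instrument. It reveals whether fast decay is peculiar to the probe. Pegaptanib is injected into the eye, so outlasting it does not establish that a probe is stable enough for the bloodstream.

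Incubate probe and reference in duplicate in every serum at 37 °C. Stop samples at 0 and 15 minutes and at 1, 4 and 24 hours. The early samples catch decay that an overnight reading could not time. Divide each intact peak area, corrected for recovery and injection, by its starting value. For roughly exponential decay, plot the natural logarithm of this fraction against time, take the slope as −k and calculate the half-life as 0.693/k. Where more than half survives throughout, report "longer than 24 hours". Two such bounds cannot rank molecules.

If the sera agree, the usual one is reasonable for routine work, though a few samples can overlook an uncommon reactive serum. If they differ severalfold, a sensible first response is to retain them all, list their results separately and check whether the ranking against the reference persists. Circulation time also depends on clearance and needs its own measurement in vivo.

The group should withhold its six-hour verdict until it has compared the sera.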